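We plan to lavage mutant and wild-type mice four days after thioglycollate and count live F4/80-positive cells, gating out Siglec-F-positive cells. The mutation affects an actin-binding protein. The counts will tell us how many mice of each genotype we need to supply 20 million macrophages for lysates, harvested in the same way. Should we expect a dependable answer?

Eosinophils inflating the count would be the usual worry, but your Siglec-F gate removes them. More interesting is that you are sampling a pool with both an inlet and an outlet, whose size can misrepresent either flow. The cell-recycling marker LC3, for instance, can fall when recycling speeds up, because it is destroyed faster. Similarly, a migration mutant can give normal thioglycollate counts, plausibly because its cells both come and go slowly.

That may well happen in your mice, but it misleads only someone who infers movement from the number. You want the number itself, and a given yield fills the same tubes however it arose.

So yes, expect a valid estimate. Do the ordinary day-4 count, divide 20 million by each genotype's mean yield, and round up, allowing for normal variation between mice.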